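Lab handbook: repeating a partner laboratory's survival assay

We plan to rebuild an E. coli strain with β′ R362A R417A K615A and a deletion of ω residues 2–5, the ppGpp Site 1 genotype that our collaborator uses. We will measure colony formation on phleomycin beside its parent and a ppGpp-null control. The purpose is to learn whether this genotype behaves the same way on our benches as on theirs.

A hasty switch to a stronger Site 1 allele would make a difference in genotype look like a failure to replicate. The collaborator's allele is a poor choice for measuring the site's full contribution to damage survival. That job calls for β′ K615A I619A D622A Q623A with ω intact, which comes close to total ppGpp loss. Here the question concerns one particular mutant, so ordinary replication is correct.

1. Obtain the collaborator's parent strain, because background differences can alter survival.
2. Introduce the three β′ substitutions and the ω deletion, and sequence both loci. The comparison depends on an exact match.
3. Follow their medium, growth phase, drug concentrations and incubation times, since these affect killing by phleomycin.
4. Plate independent cultures of all three strains together, and divide each treated titer by its untreated titer. The controls help reveal differences in drug potency between laboratories.
5. Compare the curves with theirs. Sensitivity well short of the null is normal for this allele, and no binding assay is needed to say whether it reproduces.
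6. If the curves agree within experimental variation, record the result as reproduced for this genotype and freeze the strain.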